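A low head-motion score might persuade you that someone lay still in a brain scanner. But if it is averaged after spoiled frames are deleted, it leaves out the worst movements. A restless volunteer can look ordinary until you count the deletions.

Equal colour readings can be just as deceptive when dye is extracted from bacterial films with ethanol. Treated films may hold more back, hiding a real increase until acid releases it. The mechanisms differ, but both numbers omit the very portion that would have changed the conclusion.

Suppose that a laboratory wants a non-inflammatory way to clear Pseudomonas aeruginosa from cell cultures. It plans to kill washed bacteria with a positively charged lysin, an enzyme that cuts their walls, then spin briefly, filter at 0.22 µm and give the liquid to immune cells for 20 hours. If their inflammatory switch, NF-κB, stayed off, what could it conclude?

Again, only what survives processing gets scored. The liquid corresponds to the saved frames or extracted dye, and the used filter to the stained vessel. Anything caught there would make the treatment look gentler than it is.

Such filtration can abolish the NF-κB response to lysin-killed bacteria, possibly because the enzyme gathers inflammatory debris into clumps, although evidence is limited to one enzyme and strain. A silent result would therefore speak only for the filtrate. The laboratory should test unfiltered material, establishing sterility by plating 100 µL with the lysin neutralised and requiring no colonies after at least overnight incubation at 37°C. A filtered portion belongs alongside, purely for comparison.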